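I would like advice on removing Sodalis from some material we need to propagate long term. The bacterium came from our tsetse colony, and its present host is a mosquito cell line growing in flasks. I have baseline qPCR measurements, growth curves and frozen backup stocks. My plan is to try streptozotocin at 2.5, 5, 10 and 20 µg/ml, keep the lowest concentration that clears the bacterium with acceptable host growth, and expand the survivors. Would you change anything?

Go ahead with your titration. That concentration range is a concern when it is fed to female tsetse that must breed. It atrophies their ovaries and ends deposition after the first cycle, even with Wigglesworthia intact, so those flies get 0.5 µg/ml continuously instead. Your host is a cell line that multiplies by division. It has no ovaries, and your growth curves directly measure the reproduction you care about.

Set up replicate flasks at each concentration, with untreated infected flasks as positive controls. Prepare the drug fresh, because it is unstable in culture medium, and renew it on a fixed schedule. At each passage, record viability and doubling time, and divide copies of a single-copy Sodalis gene by host gene copies.

Choose the lowest concentration giving undetectable Sodalis and acceptable growth. Withdraw the drug for several passages, then repeat the qPCR and attempt microaerophilic culture to catch any rebound. Expand and freeze cultures that stay negative. Doses in flies do not predict doses in flasks, so let your own titration decide whether the range needs adjusting.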